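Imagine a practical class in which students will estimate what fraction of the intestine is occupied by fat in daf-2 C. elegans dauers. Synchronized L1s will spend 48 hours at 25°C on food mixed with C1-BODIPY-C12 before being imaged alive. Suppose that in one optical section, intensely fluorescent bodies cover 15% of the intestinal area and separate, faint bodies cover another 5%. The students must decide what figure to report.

**1. Is the better estimate of droplet area 5% or 20%?**

It is about 20%. The lower figure comes from dismissing the intense bodies as gut granules, the intestine's lysosome-related organelles. In freshly formed daf-2 dauers raised on this dye at 25°C, those bodies are predominantly lipid droplets. Leaving them out would discard three quarters of the labelled area in this example.

**2. How could a sceptical student test their identity?**

The student should raise daf-2; glo-4 animals, which lack gut granules, on the same dye and image them at the same stage with unchanged settings. Granule signal would disappear, whereas a persisting pattern means that granules contribute little. At dauer day 0, the two strains look similar.

**3. How should the class score its images?**

The assignment is unproven for older dauers or Nile Red, so the class should keep to the planned age and dye. Students should outline the intestine, select all labelled bodies above background with no upper intensity limit, and divide their combined area by the intestinal area. For this section, they should report about 20%.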